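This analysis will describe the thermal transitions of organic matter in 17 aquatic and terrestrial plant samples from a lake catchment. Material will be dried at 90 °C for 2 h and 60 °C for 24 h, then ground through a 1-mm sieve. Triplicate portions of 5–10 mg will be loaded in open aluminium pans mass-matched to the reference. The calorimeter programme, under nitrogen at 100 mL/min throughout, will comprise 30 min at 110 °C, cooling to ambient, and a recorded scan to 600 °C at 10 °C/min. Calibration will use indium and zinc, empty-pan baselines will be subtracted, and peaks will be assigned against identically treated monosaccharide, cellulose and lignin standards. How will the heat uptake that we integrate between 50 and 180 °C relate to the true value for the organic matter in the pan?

The heat uptake integrated between 50 and 180 °C should closely match the true value for the dried organic matter in the pan, within ordinary baseline and calibration error.

Adsorbed water deserves consideration because plant powder regains moisture during grinding and weighing. At roughly 2,300 J per gram of water, 5% moisture would contribute about 115 J per gram of sample, enough to dominate this window. However, that water would have to be present when the recorded scan begins. Holding 5–10 mg of powder at 110 °C for 30 minutes in an open pan under flowing nitrogen gives it ample time to escape. The sample then cools under the same dry purge and never meets room air, so it cannot rehydrate. Any tightly bound trace would contribute only about 2 J/g per 0.1% of water, released gradually and mainly above the hold temperature. By comparison, simply warming the dry material through this interval takes roughly 200 J/g.

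Heat flow in this window will therefore be attributed to the organic matter as conditioned at 110 °C. After empty-pan subtraction, the smooth background will be read as its heat capacity, and reproducible peaks will be integrated above a local baseline and assigned against the identically treated standards, with sugar melting a likely candidate towards the upper end. Results will be reported in joules per gram of dry sample, as the mean and standard deviation of each triplicate.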